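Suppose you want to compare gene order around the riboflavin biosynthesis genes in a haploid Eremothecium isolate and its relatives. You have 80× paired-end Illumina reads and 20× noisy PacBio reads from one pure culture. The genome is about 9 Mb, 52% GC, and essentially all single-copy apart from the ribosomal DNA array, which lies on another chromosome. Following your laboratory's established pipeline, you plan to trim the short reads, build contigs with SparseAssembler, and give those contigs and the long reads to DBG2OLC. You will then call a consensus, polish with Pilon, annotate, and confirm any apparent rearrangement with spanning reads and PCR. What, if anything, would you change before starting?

The genome is about 9 Mb, so the data amount to roughly 720 Mb of short reads and 180 Mb of long reads. It is haploid, from one pure culture and moderate in GC, which leaves little reason to expect haplotype bubbles, foreign contigs or serious coverage bias.

Trimming might reduce the short reads to 70×, leaving k-mer coverage of a few dozen. True k-mers should therefore stand well clear of errors, most of which appear only once or twice. With so few repeats, SparseAssembler should produce contigs many kilobases long.

The long reads are noisier, so the next question is whether they can recognise those contigs. At 15% error, about 6% of 17-mers survive intact. A 5 kb overlap then supplies around 300 exact matches, far more than chance would give. DBG2OLC should have ample signal to order the contigs.

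Twenty-fold coverage would be thin for assembling noisy reads alone, but here they mainly supply connections. If they average 8 kb, about fifteen should cross a typical point with a kilobase of anchor on each side. Gaps should be rare, and an occasional chimeric read should be outvoted. The ribosomal array will probably collapse or break a contig, but it lies on another chromosome and cannot disturb these neighbourhoods.

Residual indels could split a gene model. However, Pilon has deep, uniquely mapping reads to work with, and even a frameshifted gene remains recognisable in its proper position. The riboflavin genes may lie at separate loci, but each comparison needs only a few tens of kilobases of continuous sequence. A misjoin is the error that could really imitate a rearrangement, and the planned confirmation addresses exactly that.

I would change nothing and run the established pipeline, keeping the spanning reads and PCR for any apparent rearrangement. I am confident that it suits these data, and I expect it to recover the local gene order reliably.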